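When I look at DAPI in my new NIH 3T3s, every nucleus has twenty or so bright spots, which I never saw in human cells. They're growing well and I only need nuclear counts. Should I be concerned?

No, that's how mouse nuclei normally look. The spots are chromocenters, clusters of the heterochromatin that flanks the centromeres. In mice this is packed with AT-rich major satellite DNA, which DAPI binds especially well, and twenty or so per nucleus is typical for 3T3s. Human cells have much less prominent blocks, so their nuclei look smoother.

The only practical catch is that automated counting can mistake the spots for separate objects or split one nucleus into several. Image at 10x, with the exposure set so that the dimmer nucleoplasm is clearly above background. In Fiji, apply a Gaussian blur with a sigma of about 2 µm, threshold on the whole nucleus, fill holes, and use watershed to separate touching neighbors. Then run Analyze Particles with a minimum area of around 40 to 50 µm² to exclude stray spots and debris.

Check the outlines against a hand count in a few fields, including a dense one. If nuclei still split, increase the blur or switch to StarDist, which generally handles textured nuclei well. Once the counts agree, keep those settings for the whole experiment.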